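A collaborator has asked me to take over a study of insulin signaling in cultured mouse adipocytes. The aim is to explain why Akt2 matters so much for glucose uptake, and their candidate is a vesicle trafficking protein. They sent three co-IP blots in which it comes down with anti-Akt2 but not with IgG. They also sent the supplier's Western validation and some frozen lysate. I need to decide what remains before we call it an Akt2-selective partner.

The claim rests on the beads capturing only Akt2, which nobody has tested. The supplier used unfolded protein. In native lysate, the antibody might also bind Akt1 and deliver its partners, producing exactly these blots.

I will check the immunogen region against Akt1 and Akt3 and order selective detection antibodies for the plausible cross-reactors. Each gets its own membrane carrying input, IgG and IP, because the isoforms run close together. Even one that seems absent from lysate could be concentrated on beads.

My priority is the same pulldown from Akt2-knockout adipocytes. Loss of the candidate and any accompanying Akt1, with both still in the input, would show dependence on Akt2, though not direct binding. Recovery of both above IgG would show cross-reaction without excluding Akt2 as a partner. I would compare Akt1 between inputs, since compensation could inflate that signal.

In that case, I would report the isoform as undetermined, try a capture antibody validated by knockout IP, and precipitate the trafficking protein itself to see which isoforms accompany it.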